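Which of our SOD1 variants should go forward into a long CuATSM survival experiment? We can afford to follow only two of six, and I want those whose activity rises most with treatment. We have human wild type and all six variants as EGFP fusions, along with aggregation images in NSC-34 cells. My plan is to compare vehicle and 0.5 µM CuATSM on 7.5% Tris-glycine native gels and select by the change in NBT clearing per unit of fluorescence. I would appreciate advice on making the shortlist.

Your shortlist depends on knowing whose activity rose. Mouse SOD1 runs too close to EGFP-tagged human SOD1 on those gels to measure the fusion accurately. Host clearing could raise a weak variant's baseline and shrink its fold response, while any host response to copper could pass for rescue.

Build tdTomato versions before screening. Your EGFP constructs remain useful for aggregation imaging and denaturing immunoblots.

Six hours after transfection, pool and replate each construct's cells so that the vehicle and CuATSM groups start alike. Harvest at about 48 hours, then scan and stain each gel within the linear range of both signals.

Include untransfected and G85R-tdTomato cells under both treatments, because the evidence for separation is qualitative. Clearing at fusion positions in untransfected lanes means that the gel percentage or run length needs changing. Untreated G85R should also be blank there.

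Calculate background-subtracted fusion clearing divided by corresponding fluorescence, keeping the species consistent and the host band out. Normalize to vehicle-treated wild type on each gel, with treated wild type as your positive control. Advance the two variants with the largest reproducible gains.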